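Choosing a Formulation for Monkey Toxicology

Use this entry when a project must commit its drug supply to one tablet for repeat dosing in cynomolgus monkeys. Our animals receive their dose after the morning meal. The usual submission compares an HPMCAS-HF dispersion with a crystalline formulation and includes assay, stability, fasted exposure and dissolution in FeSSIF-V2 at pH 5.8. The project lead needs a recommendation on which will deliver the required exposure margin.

Release from HPMCAS-HF can collapse between pH 5.8 and 5.5, and both values lie within the roughly 5–6 reported for the fed monkey intestine. A dispersion that wins at 5.8 may therefore miss its margin in our animals. Steps 1 and 6 matter most.

1. Make otherwise identical batches of FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0, plus FaSSIF as the fasted comparison. Assign triplicate vessels of each formulation to each medium. The crystalline product shows whether the drug itself responds to pH.
2. Determine crystalline solubility (Cs) in each batch, and add enough drug for at least about 2 × Cs. Record S = C/Cs, where C is dissolved concentration. Underloading makes a failure to supersaturate impossible to see.
3. Stir finished tablets at 75 rpm for about five hours. Doubling the speed can hide gelling and sluggish disintegration.
4. Pass additional tablets through gastric medium first. Fed stomachs may hold them for five hours, and crystals can form within one.
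5. Inspect residues by microscopy or powder X-ray diffraction. Amorphous drug may only be delayed, whereas crystallized drug has lost its solubility advantage.
6. Flag the dispersion if S lingers at about 1 or less at pH 5.0–5.5 while the control is unaffected by pH. This warns of reduced AUC and Cmax with a much later, erratic peak, particularly when crystals are present. Never discard these runs as artifacts or count on rescue farther down the gut. Supersaturation across the range supports choosing the dispersion.
7. Before committing the supply, confirm the choice in a fed/fasted crossover with both formulations. Collect blood through 48 hours, including between 8 and 24, to catch late absorption. A lag well beyond the control's points to the formulation.

Do not calculate a safety margin from S. Experience with this screen is narrow, and it may not carry over to slowly crystallizing drugs, other polymers or other species.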